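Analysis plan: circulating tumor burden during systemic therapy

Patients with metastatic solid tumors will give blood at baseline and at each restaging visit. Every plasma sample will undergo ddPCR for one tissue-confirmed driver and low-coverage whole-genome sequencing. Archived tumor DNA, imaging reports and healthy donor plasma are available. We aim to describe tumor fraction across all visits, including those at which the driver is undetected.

An undetected driver can arise because little tumor DNA is circulating, or because a single-locus test misses DNA that is there. A sequencing estimate of several percent can likewise reflect either tumor or an analytical plateau. We will therefore derive no upper bound from the ddPCR detection limit.

Our first analysis will establish the local ichorCNA floor, using donors excluded from the reference panel together with patient samples independently classed as low burden. We will allow for either a plateau around 5% or values falling toward zero. Agreement with ddPCR will be calculated within each quartile of positive allele fraction, since high-burden samples can conceal poor performance in a pooled correlation.

Values on a plateau will be reported as unquantifiable, and zeros will not be called tumor-free. Driver-negative samples clearly exceeding the floor will be retained as plausibly tumor-bearing and reviewed against tissue profiles, consecutive visits and imaging. Because the frequency of true misses is uncertain, we will report how many are corroborated without assuming a rate in advance.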